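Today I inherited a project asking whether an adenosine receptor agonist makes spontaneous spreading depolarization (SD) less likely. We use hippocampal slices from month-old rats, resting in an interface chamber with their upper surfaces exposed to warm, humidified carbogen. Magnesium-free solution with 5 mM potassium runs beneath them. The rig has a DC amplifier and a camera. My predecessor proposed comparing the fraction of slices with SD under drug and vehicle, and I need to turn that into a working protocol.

My first question is whether the controls can produce the event we hope to suppress. That becomes a problem when rat slices are submerged in this solution. They then give mostly seizure-like events and almost no SD, even with young animals and two-sided flow, and I would want mice instead. Our slices lie at a true gas–liquid interface, which is an appropriate way to obtain SD in rats. I can keep the animals, the chamber and the proposed comparison.

First, I will run vehicle slices to estimate our baseline incidence and use it to size the experiment, as I would for any drug. Percentages from submerged chambers have no place in that calculation.

Second, I will randomly assign slices from each rat to drug or vehicle and have a colleague code the bottles. Temperature, flow and fluid level will stay constant between groups.

Third, I will confirm a healthy evoked response before treatment, place the electrode in CA3, where SD usually begins, and record for a full hour after switching solutions. Every slice gets the same observation time, so late events have an equal chance of being counted.

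Fourth, I will classify events using the voltage trace and the movie together. A large negative DC shift with an optical front creeping across the tissue counts as SD. A burst train above 1 Hz with a small shift and a nearly simultaneous optical change counts as a seizure-like event. I will fix the cutoffs from our own recordings before unblinding and log both outcomes for each slice.

Finally, I will calculate incidence as slices with SD divided by slices recorded in each group. I will compare treatments with a logistic model that accounts for slices sharing an animal, and report the effect with its confidence interval. The project can go ahead as proposed.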